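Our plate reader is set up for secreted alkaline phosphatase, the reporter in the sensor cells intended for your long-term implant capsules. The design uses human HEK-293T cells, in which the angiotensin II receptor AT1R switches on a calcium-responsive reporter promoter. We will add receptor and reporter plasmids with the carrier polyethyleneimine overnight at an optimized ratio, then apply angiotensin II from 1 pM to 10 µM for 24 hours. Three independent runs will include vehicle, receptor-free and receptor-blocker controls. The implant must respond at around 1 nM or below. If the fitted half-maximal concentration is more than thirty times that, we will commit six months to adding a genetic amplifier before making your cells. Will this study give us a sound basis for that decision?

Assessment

The six-month commitment is triggered by a midpoint above 30 nM. AT1R binds angiotensin II with roughly nanomolar affinity, so could an adequate circuit look that poor for reasons that would disappear in the implant?

Might background mislead me? HEK-293T cells could have a little native receptor or phosphatase activity, but the controls would expose both, and a constant background raises the baseline without moving the midpoint. Scatter doesn't worry me much either. Twofold variation between runs becomes about 1.5-fold uncertainty across three, which matters only near the cutoff.

Do the cells really see the stated dose for 24 hours? Serum and cell peptidases degrade angiotensin II. If its half-life were two hours, average exposure would be about an eighth of the starting dose. Early signaling would soften that penalty, but I could still see a severalfold shift that an implant, continually resupplied by the body, would largely escape.

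Then are these cells a fair substitute for the final ones? A long-term implant needs stable integration, whereas these have just spent a night in polyethyleneimine. Changing the medium leaves internalized polymer behind, and it perturbs membranes, on which calcium signaling depends. Plasmid copy numbers also vary enormously, so a small, heavily loaded and possibly stressed minority can supply most of the signal. Optimizing the ratio for expression doesn't establish normal sensitivity. Would the controls notice? No, a blunted response would still require the receptor and still be blocked, and all three runs would share the bias. A fivefold loss here, multiplied by fourfold from degradation, would turn 2 nM into 40 nM.

I would run the study, but I am fairly confident that a poor result alone would not justify the amplifier, although I can't predict the size of the bias. If the midpoint exceeds 30 nM, repeat the curve in a stably integrated pool that has recovered from transfection, and replenish the peptide during exposure. Commit the six months only if that also fails.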